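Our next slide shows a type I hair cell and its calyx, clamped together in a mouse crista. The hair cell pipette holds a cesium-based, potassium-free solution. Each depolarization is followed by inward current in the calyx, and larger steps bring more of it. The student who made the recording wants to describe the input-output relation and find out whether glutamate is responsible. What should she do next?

She should plot response against presynaptic voltage and apply an AMPA receptor antagonist, just as usual. You may remember that graded calyx currents can be counterfeit. That happens when a potassium-filled electrode loses its seal and positive commands drive its K+ onto the terminal. But look at her solution. There is no potassium to eject, so that particular artifact cannot occur. With ordinary monitoring of leak and series resistance, she can measure charge at each voltage, add the blocker, and wash it out. A reversible reduction supports a glutamatergic contribution.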